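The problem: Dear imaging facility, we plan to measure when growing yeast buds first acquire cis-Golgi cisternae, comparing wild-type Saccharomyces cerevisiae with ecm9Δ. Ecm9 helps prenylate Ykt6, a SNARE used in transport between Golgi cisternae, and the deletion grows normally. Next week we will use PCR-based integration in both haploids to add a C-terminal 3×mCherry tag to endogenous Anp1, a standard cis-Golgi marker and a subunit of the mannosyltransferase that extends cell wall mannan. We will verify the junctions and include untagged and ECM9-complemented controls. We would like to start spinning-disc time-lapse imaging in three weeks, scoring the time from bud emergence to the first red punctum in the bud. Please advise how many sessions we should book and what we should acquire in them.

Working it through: The number of sessions depends on having two comparable strains in three weeks, so the first question is whether tagged Anp1 will be as harmless in ecm9Δ as its routine use in wild type suggests.

Normal growth of the deletion is encouraging, but it was seen with intact Anp1. If poorly prenylated Ykt6 weakens recycling between cisternae, the mutant may retain less mannosyltransferase in its Golgi while still making just enough mannan. Three mCherry units on a subunit of that enzyme could remove the remaining margin. Each change would be tolerated alone, yet together they could give weak walls, slow budding or no transformants. Even healthy cells might have dimmer puncta, which would cross your detection threshold later and mimic delayed inheritance. This is a risk inferred from the shared pathway, but I think it is substantial.

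Would your controls reveal it? Correct junctions say nothing about function, and could equally be found in a survivor carrying a suppressor. Untagged cells have no puncta to time. Complementation would rescue a tag-dependent defect just as it would a real one, so it could reinforce the wrong conclusion.

Slow mCherry maturation worries me less, since cisternae can receive older protein from the mother. Bleaching should affect both strains similarly under identical illumination. Neither calls for a redesign, whereas the marker does.

I would therefore tag a cis-Golgi protein outside mannan synthesis in both haploids next week. Grh1 with a single bright green protein is my choice, from general knowledge of it as a peripheral protein on early Golgi membranes. It also lies near ER exit sites, so describe the endpoint as the first Grh1-positive compartment. Before collecting data, compare growth, bud shape and mother-cell punctum brightness across independent clones of both genotypes.

Please book one pilot session for that comparison, acquiring brightfield and whole-cell stacks about every 30 seconds from before bud emergence. If the strains are healthy and similarly bright, book three further sessions with independent cultures, each imaging wild type, mutant and complemented cells together, aiming for thirty buds apiece.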